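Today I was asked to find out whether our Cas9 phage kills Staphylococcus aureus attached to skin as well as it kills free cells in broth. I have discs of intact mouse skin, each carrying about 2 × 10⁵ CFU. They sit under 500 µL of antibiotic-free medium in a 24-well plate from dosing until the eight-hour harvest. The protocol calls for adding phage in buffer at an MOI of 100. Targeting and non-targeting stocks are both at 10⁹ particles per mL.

Is buffer all right for this? It causes trouble when a small dose sits on skin exposed to air and evaporates within minutes, probably leaving the bacteria too dry to produce Cas9 and its guide. That is when a hydrogel is useful. My discs are under half a milliliter of medium for the whole eight hours, so the cells have water throughout. I'll follow the protocol as written.

Each well needs 100 × 2 × 10⁵, or 2 × 10⁷ particles, which is 20 µL of stock. I'll set up replicate wells with targeting phage, non-targeting phage and an equal volume of buffer, distributing discs from each mouse across the treatments. Plating a few spare discs at dosing will confirm the starting load.

At harvest I'll homogenize and plate the discs, and plate the medium separately so I don't mistake detachment for death. My measure of killing will be the non-targeting mean log₁₀ CFU less the targeting mean. A parallel broth culture at matched dose and timing will give me the comparison I was asked for.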